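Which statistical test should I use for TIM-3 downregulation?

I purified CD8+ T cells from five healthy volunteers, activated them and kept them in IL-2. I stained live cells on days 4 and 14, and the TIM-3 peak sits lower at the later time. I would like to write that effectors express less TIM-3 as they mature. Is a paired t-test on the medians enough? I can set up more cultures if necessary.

Comparing live-cell medians is the standard approach, but it counts only the TIM-3 that antibody can reach from outside. Late IL-2 effectors can keep much of theirs inside, so the surface may dim while the cell gains protein. No statistical test will rescue a conclusion that points the wrong way.

Repeat the cultures and do the following on both days.

1. Save a cell pellet, then label the remaining cells for CD8 and with a fixable viability dye.
2. Stain two aliquots with saturating anti-TIM-3 for 30 minutes on ice.
3. Wash, fix for 15 minutes in 2% paraformaldehyde, wash again and permeabilize. Try five minutes in 0.1% Triton, checking that the epitope and dyes survive.
4. Block with serum and restain one aliquot with the same conjugate. This reports total protein, while the other reports surface protein.
5. Wash, acquire and subtract matched backgrounds. Calculate each donor's late/early ratio separately for the two readouts.

This flow assay still needs validating, so immunoblot the pellets too. For now, write only that surface TIM-3 decreased.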